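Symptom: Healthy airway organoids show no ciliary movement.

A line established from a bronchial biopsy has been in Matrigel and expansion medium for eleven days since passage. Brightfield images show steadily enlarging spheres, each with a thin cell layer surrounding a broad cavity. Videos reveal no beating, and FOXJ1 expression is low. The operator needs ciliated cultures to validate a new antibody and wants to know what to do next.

Most people would first change straight to differentiation medium, and that is the correct action here. Expansion medium favors proliferation, so little ciliation at this stage is unsurprising.

A direct change can disappoint with nasal swab organoids, most of which stay solid while expanding. Because cilia ordinarily project toward the center in Matrigel, a solid sphere probably cannot accommodate them. Such cultures are given about four days in Advanced DMEM/F-12 without growth factors to create a lumen. This bronchial line already has broad cavities and needs no such preparation.

Proceed as follows.

1. Record images of representative fields, and save some expanding organoids as a baseline for RNA and staining.
2. Make up PneumaCult-ALI with all its supplements, heparin and hydrocortisone. Add DAPT to 10 µM.
3. Remove the expansion medium without disturbing the domes, and add the warmed differentiation medium.
4. Feed with the same mixture every other day.
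5. After about a week, begin examining the boundary between cells and cavity at around 400×. Keep the plate warm, since cooling slows cilia. Repeat at each feed, as lung lines vary and some take a few weeks.
6. Divide the number of beating organoids by the total examined, including motionless ones. Filming only the best spheres can hide a failed culture.
7. Verify differentiation independently of the new antibody, using acetylated tubulin staining or a rise in FOXJ1 and SNTN over baseline.
8. Choose a fixation day soon after beating becomes widespread, and keep it constant between batches.

Findings on lumens and ciliation are not consistent across laboratories, so use the count in step 6 to check that this line responds. If movement remains scarce, confirm that the cavities have persisted. If they have, review the age of the supplements, the DAPT stock and the passage number.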